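A glance at a week-old mouse's reporter map would suggest that the thalamic driver Slc6a4-Cre leaves the cortex alone. At birth, however, it also labels deep cortical neurons, whose signal later fades for unknown reasons. Using it to kill cells at birth depletes them too, probably directly.

The worm promoter pgp-12 has a comparable reputation for acting only in the excretory cell, but is active in other embryonic tissues. A rescue driven by it might originate in any of them. Both tools have a specificity that depends on age.

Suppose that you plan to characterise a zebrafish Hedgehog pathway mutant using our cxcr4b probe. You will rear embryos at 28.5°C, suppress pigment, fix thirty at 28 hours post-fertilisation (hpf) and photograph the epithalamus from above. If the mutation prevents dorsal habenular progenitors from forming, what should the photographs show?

Your probe, like those drivers, reports every expressing cell at the age chosen. The habenula is your intended target, and the counterpart of the cortex or the extra worm tissues is the pineal. Its projection neurons account for most bilateral cxcr4b at 28 hpf, when normal habenulae have at most a few positive cells on the left. If the mutation spares the pineal, expect two normal-looking patches even with complete progenitor loss. To avoid passing such a mutant as unaffected:

1. Fix at about 36 hpf, adjusting for developmental delay.
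2. Combine fluorescent cxcr4b detection with HuC/D and nuclear stains, and take dorsal confocal sections.
3. Outline the pineal by anatomy, since HuC/D labels neurons in both structures, and score each habenula separately.
4. Check that essentially all stage-matched siblings are positive.
5. Confirm with habenular brn3a at 48 hpf, leaving out tectal signal.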